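A microscopist would naturally assume that a stain for microglia, the brain's immune cells, shows them all. Yet in mixed rat cultures, the stain IB4 lights up round, activated cells while branched ones can fade into the background. A change of shape then passes for multiplication. Any total is vulnerable when the instrument sees one form better than another.

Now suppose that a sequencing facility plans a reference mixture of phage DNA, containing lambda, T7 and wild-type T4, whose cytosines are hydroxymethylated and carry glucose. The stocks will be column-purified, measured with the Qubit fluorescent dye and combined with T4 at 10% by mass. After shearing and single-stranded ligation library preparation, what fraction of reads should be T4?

Once again a single stain is counting two forms. Ordinary DNA corresponds to the bright cells and T4 DNA to the faint ones. Because the measurement sets the volume pipetted, a low reading becomes an overdose, which could be mistaken for library bias.

The size has to come from experience with T4. Qubit appears to under-read it about threefold, probably because the modification interferes with the dye. Ligation recovers it fairly well, so it takes roughly two to three and a half times its nominal share. It is multiple displacement amplification that loses it severely.

The facility should expect about 30 parts T4 to 90 of everything else, or 25%, perhaps somewhat less. To approach 10%, it should remove RNA and free nucleotides and pool by ultraviolet absorbance.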